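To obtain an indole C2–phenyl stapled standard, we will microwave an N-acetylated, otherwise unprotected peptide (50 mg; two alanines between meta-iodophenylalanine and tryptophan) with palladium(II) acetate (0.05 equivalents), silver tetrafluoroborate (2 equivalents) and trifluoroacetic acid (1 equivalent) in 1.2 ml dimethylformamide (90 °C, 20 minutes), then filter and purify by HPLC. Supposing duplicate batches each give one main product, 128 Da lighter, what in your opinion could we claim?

A loss of 128 Da corresponds to HI, as expected for ring closure, whereas simple deiodination would remove 126 Da. Mass alone does not locate the bond, so arylation of the indole nitrogen deserves consideration. That reaction generally needs a base and a suitable ligand. Here the medium is acidic, silver removes iodide to leave electrophilic palladium, and C3 is already substituted, all of which favours C2. The N-linked isomer is very unlikely to be the main product.

The other components offer little competition. Acetylation blocks the terminal amine, one equivalent of trifluoroacetic acid should not appreciably cleave the backbone, and brief heating in dimethylformamide should do little damage. Oxidation by silver or formylation would give different masses. Filtration and HPLC may cost yield but should not alter the linkage.

At roughly 50 to 80 mM, intermolecular coupling is conceivable, and a doubly charged cyclic dimer could mimic the monomer. However, the meta geometry and two-residue spacer suit intramolecular closure, and isotope spacing readily distinguishes the two.

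The reasonable claim is reproducible formation of the stapled peptide, with the indole C2–phenyl linkage strongly expected. Before it is issued as a standard, routine NMR should document a retained indole NH, loss of H2 and ideally an HMBC correlation across the new bond.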